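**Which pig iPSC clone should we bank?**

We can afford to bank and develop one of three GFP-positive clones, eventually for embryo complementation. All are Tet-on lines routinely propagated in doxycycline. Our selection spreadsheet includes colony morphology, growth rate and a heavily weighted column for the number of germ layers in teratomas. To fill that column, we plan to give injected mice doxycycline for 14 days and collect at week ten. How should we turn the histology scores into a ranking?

Change the collection plan before ranking anything, because it could give a capable clone a score of zero. If your clones need doxycycline to self-renew, their grafts may need it too. Even large tumors can shrink to half their width, or roughly an eighth of their volume, within a week of withdrawal. After eight weeks off, your scores might mostly reflect which grafts left any tissue behind.

Generate the scores this way:

1. Culture each clone with 2 µg/mL doxycycline right up to collection. Put 1.5 million cells, without matrix, under the skin of each NOD-SCID mouse.
2. Allocate six or more mice per group, as only about half may develop a mass. Include mice that never receive doxycycline and watch them for the full duration.
3. Give the others 2 mg/mL in their water from day zero. Nothing may be palpable for two to four weeks.
4. **Withdraw only when a tumor approaches 10 mm**, staying within humane limits. Plan on some seven weeks of induction.
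5. Measure daily on plain water and **collect seven days later**. Collect at once if the diameter halves or declines to 5 mm, without waiting for a rebound.
6. Examine histology and stain for βIII-tubulin, smooth muscle actin and SOX17. Markers can reveal lineages that morphology misses at this stage. Credit a layer only where its marker coincides with GFP.

Shortlist clones showing all three layers. Record those without tumors as unscored for differentiation, since some lines fail to grow even under induction. The schedule comes from just one line with an abnormal karyotype, so plot size over time for each of yours. Any clone that self-renews without the transgenes should get the ordinary assay.

Finally, passing shows differentiation after transgene-supported growth. Such cells may still contribute nothing detectable to a fetus, so test chimeric contribution separately before committing to complementation.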